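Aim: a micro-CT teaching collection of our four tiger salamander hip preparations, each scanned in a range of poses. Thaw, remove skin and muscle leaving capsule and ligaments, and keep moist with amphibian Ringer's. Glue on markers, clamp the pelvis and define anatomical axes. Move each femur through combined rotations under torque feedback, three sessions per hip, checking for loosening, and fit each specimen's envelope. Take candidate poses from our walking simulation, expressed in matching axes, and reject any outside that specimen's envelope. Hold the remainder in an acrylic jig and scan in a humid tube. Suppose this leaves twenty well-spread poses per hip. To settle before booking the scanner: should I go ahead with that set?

What does each pose have to satisfy? We need that particular preparation to reach it without damage and stay there for a scan, so let's weigh the risks against that requirement.

One concern is that a dissected, thawed hip does not move exactly like a living one. Removing muscle can widen its range, while the torque cutoff may exclude positions that a walking salamander reaches under load. We could therefore reject some real walking poses and retain some that the animal never uses. That would matter if we were validating the simulation or defining the limits of locomotion. For a teaching collection, however, the simulation only supplies candidates, and the envelope measures the very object we will put in the jig. Twenty well-spread survivors suggest that the filter has left enough variety.

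We should also consider geometry. Hip rotations interact, so separate limits for each axis could admit impossible combinations, but we are measuring combined rotations. Matching axes addresses the risk of misreading simulated angles, and individual envelopes avoid imposing one animal's flexibility on another. The femoral head can also slide in its socket, but the retained capsule and ligaments guide that movement, and the scan records where it actually sits.

Then there is the tissue itself. Repeated loading could stretch the capsule, which is why the torque feedback and loosening checks across three sessions are useful. Ringer's and the humid tube limit drying and shrinkage, while acrylic holds the pose without metal artefacts. Salamander hips contain substantial cartilage, which will show poorly without contrast and leave apparent gaps between bones. We can still see femoral orientation clearly, and staining could shrink or stiffen the joints whose range we have just measured.

I'm fairly confident that the remaining risks are small for a collection showing these four preparations in attainable poses. We should go ahead with the twenty poses per hip and book the scanner.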